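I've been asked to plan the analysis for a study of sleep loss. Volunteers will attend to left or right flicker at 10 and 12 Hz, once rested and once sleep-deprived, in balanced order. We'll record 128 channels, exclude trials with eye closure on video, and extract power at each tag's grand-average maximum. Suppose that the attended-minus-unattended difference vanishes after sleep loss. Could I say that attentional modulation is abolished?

Sleepy people shutting their eyes is the obvious objection, but those trials will be excluded.

I'm more bothered by making a claim about a whole distribution from its highest point. That point represents the rest only while everything rises and falls in proportion. Otherwise, an effect located elsewhere looks just like no effect.

My maxima will probably be contralateral, and attention can modulate flicker responses ipsilaterally, possibly by widening them. I don't know whether that holds in tired people, but I could be calling modulation abolished while it persists across the midline.

So I couldn't say it. I'll test attended against unattended over all electrodes in each session, using cluster-based permutation with at least 1,000 sign flips and correcting for the multiple tests. To claim any reduction, I'll also need to test the between-session difference of those maps directly. Because spontaneous alpha shares these frequencies, I'll check that any ipsilateral effect peaks narrowly at the tag.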